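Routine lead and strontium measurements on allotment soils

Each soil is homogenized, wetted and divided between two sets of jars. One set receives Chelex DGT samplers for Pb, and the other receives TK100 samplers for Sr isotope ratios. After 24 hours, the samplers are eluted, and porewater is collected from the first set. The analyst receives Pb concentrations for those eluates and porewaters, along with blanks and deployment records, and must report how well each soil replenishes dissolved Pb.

1. Confirm which resin supplied the Pb data, because this can change the answer severalfold. TK100 releases protons and can apparently mobilize sorbed Pb, raising apparent resupply about three to ten times, most of all in weakly buffered soil. Here the Pb comes from Chelex, and TK100 sits in separate jars where it cannot affect either those samplers or the porewater. Proceed with the normal calculation, without correction or extra deployments.

2. Check the blanks and replicates. Contamination adds Pb that the soil never supplied, and poor contact reduces uptake. Clean soils may yield too little Pb in a day, in which case report them as below quantification.

3. Find the bound mass from M = ce(Vlayer + Veluate)/fe. Here ce is the blank-corrected eluate concentration, the volumes belong to the binding layer and eluate, and fe is the Pb recovery from Chelex. Dividing by recovery accounts for metal left on the resin.

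4. Convert mass to concentration with cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, D is the Pb diffusion coefficient, A is window area and t is deployment time. Use D for the recorded temperature, since diffusion is faster in warmer conditions.

5. Calculate R = cDGT/csolution with porewater from the same soil. This ratio shows how well the concentration at the sampler held up while Pb was being withdrawn.

6. Interpret R in the usual way. Values approaching 1 indicate well-sustained resupply, while values near 0.2 indicate limited resupply. If a value exceeds 1, recheck the measurements first, because removal alone should not produce it.

7. Report R with its spread, the resin and the deployment time, so that others can make fair comparisons. List the TK100 Sr isotope ratios separately. That resin suits Sr, which Chelex retains poorly among competing cations.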